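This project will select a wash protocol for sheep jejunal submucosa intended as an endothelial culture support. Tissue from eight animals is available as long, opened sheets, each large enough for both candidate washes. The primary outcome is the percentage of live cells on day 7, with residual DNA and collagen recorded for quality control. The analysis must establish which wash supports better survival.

Sheets will first be inspected for smooth and wrinkled regions. In pigs, these lie side by side and can differ in endothelial viability by tens of percentage points despite matching quality controls, so opposite lengthwise strips can rank washes backwards. Whether sheep share this pattern needs checking.

Each region found will be divided randomly between washes. We will calculate each animal's wash difference within each region and report means with confidence intervals across animals, pooling regions only if their differences agree. Comparing regions under one wash will estimate the regional effect in sheep.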